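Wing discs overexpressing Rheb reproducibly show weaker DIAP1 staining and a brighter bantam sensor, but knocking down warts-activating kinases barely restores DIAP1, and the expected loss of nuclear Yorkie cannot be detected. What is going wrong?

My best bet is that Yorkie isn't inhibited at all, which would explain both the poor rescue and the unchanged localisation. High TOR can lower DIAP1 protein and bantam activity without reducing Yorkie-dependent transcription. Both oppose apoptosis, so a response promoting death could lower them together, and their agreement doesn't implicate Yorkie.

These are the possibilities, likeliest first:

- Rheb is bypassing Yorkie. DIAP1 seems to fall post-transcriptionally, but the mechanism is unknown and Yorkie independence isn't certain, so check transcription. Altered translation and larger cells could also brighten a GFP sensor and dilute staining. Compare with the control sensor lacking bantam sites, and stain for Dcp-1, since death can hide extra growth.
- Yorkie output may be reduced independently of Warts, for example through less Yorkie protein or weaker activity with Scalloped. Blot for total and phospho-S168 Yorkie in discs expressing Rheb throughout.
- Warts may be involved, but your tests could miss it. Hippo, Misshapen and Happyhour overlap in activating it, and a second UAS transgene can dilute Gal4. Yorkie is also mostly cytoplasmic in normal discs, so a further nuclear loss is hard to see. Knock down warts itself and quantify endogenously tagged Yorkie within a DAPI mask.

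The quickest test is to drive Rheb with hh-Gal4 and compare fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 reporter against the anterior compartment, using yorkie RNAi to show that they can fall. Since lacZ also depends on translation, confirm with ex and diap1 in situs. If transcription holds steady, report lower DIAP1 and, provided the control sensor is unchanged, lower bantam activity, both probably independent of Yorkie. If the reporters conflict, check enhancer occupancy by Yorkie ChIP.

If the transcripts fall, compare warts RNAi with and without Rheb, balancing UAS numbers with a neutral transgene. Loss of the Rheb effect points to Warts, while continued repression suggests a parallel or downstream route. Should the RNAi be ambiguous, use MARCM to express Rheb in warts null clones.

Include phospho-S6 staining to confirm that TOR is active in every genotype, and keep food and larval density constant. Suppression by rapamycin or raptor RNAi would then tie the effect to TORC1.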